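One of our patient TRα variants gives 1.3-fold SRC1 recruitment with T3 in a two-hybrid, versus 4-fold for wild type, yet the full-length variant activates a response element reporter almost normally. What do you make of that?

My best guess is a real but partial coactivator-binding defect that the full-length reporter masks. The two-hybrid isolates one interaction, whereas the intact receptor has help from RXR and other coactivators, and overexpression with saturating T3 can make a weak receptor look normal.

The next possibility is reduced T3 affinity, which is common in TRα variants and can show up differently in the two assays. Third, the variant fusion may be poorly expressed or have a raised baseline that shrinks the fold change, so check the raw counts and blot both fusions. If expression differs, adjust the DNA or swap the fusion orientation.

The most informative experiment is a T3 curve, roughly 0.01 nM to 1 µM, in both assays, using hormone-depleted serum and five- to tenfold less full-length receptor plasmid. A rightward shift with full recovery suggests weaker hormone binding, while a persistently low SRC1 plateau suggests a damaged coactivator surface. Add SRC2 or MED1 to see whether the loss is selective. You could also add unfused RXRα to the wild-type and variant two-hybrids, in case the dimer partner restores recruitment. If it remains ambiguous, measure T3 and peptide binding directly.

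Before calling the variant benign, also test NCoR release and cotransfect it 1:1 with wild type. Corepressor retention and dominant negative activity are central to resistance to thyroid hormone α, and near-normal maximal activation excludes neither.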